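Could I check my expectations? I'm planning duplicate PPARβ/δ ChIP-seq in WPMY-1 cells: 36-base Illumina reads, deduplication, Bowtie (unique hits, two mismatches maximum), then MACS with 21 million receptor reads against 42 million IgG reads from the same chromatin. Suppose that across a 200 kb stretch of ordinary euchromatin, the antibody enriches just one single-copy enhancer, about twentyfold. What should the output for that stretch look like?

You should see one strong peak, a few hundred bases wide, over the enhancer in both replicates, with low, ragged background and no calls across the rest.

Let me put rough numbers on that. Spreading 21 million reads over the mappable genome gives about eight per kilobase, or two to three per 300 bases. Twentyfold enrichment makes that around fifty, with forward and reverse reads clustering on either side of the summit. IgG should stay flat, and MACS scales for its twofold greater depth.

Could sequencing, mapping or the caller invent a second peak? It would take something like a dozen or more reads in a window expecting two or three, which is very unlikely by chance in only about 700 windows. Deduplication removes PCR stacks, and unique mapping in ordinary euchromatin leaves little room for repeat pile-ups. Any remaining mapping or copy-number bias is shared with the IgG from the same chromatin, which sets the local background. So I'd expect a single line in the peak file for that stretch, with its summit near the binding site.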